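Read hastily, a blot of fractionated cells says that the regulator YAP1 hardly binds chromatin. In fact, it comes loose during extraction. The histone controls look fine because they are bound far more tightly, so they cannot vouch for it.

A small RNA can similarly appear free of ribosomes after parting from them during lysis and centrifugation, although the ribosome profile is excellent. In both cases, processing removes the vulnerable feature and spares the quality control, however often the experiment is repeated.

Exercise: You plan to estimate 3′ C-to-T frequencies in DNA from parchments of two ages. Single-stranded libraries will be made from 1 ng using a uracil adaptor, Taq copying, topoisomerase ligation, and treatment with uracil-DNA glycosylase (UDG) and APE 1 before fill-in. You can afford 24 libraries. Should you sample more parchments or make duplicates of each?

Solution: Either design sends the measured feature through a destructive step, and replication cannot correct a shared loss. The parchment's uracils correspond to YAP1 and the small RNA, though they are excised, so the fixation that rescues those is no remedy. Both age groups could appear equally undamaged.

In ancient extracts, this dimer digestion flattens the 3′ rise despite earlier copying. Yield, mapping and, for unknown reasons, the 5′ rise survive. Parchment probably behaves alike, so settle that first.

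Spend four libraries on two extracts, preparing each as planned and also without either enzyme, using an HPLC-purified, 5′-phosphorylated adaptor whose uracil is replaced by an abasic dSpacer. The latter should show damage at both ends. Spend four on a blank and dilutions, since dSpacer restrains dimers less well at very low input. Use the remaining sixteen on eight parchments per age, with dSpacer and no digestion.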